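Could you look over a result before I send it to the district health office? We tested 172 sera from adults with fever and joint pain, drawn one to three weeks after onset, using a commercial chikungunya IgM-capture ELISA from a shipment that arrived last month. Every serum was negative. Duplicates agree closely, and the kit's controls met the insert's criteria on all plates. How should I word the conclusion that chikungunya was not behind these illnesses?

Hold that conclusion, because nothing you describe shows that these plates could detect chikungunya IgM. A patient's signal needs capture antibody, specific IgM, antigen, biotinylated detection antibody and streptavidin-enzyme. Some kits make their positive and cutoff controls from biotinylated IgM, which links the plate directly to streptavidin. Those controls pass even when failed antigen or detection antibody turns every patient negative. Duplicates agree on a failed plate too.

1. Record all 172 results as unverified, and ask the manufacturer what the controls contain.
2. Obtain independently confirmed chikungunya IgM-positive sera. Screen your lot with 8 to 10 known sera covering negative, weak and strong results.
3. If it performs properly, retest the patients with a weak but dependable positive serum and a negative serum in each run. Accept negatives only when that positive reads positive in the same run. This step matters most.
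4. If the lot misses known positives, notify the manufacturer and use another validated assay or a reference laboratory.

For now, tell the health office that results are pending.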